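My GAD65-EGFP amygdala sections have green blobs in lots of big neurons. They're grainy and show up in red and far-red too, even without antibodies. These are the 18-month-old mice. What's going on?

That's almost certainly lipofuscin, an autofluorescent pigment that accumulates in the lysosomes of ageing neurons. It's normal at 18 months. Real EGFP fills the cell smoothly, usually including the nucleus, and doesn't appear in far-red.

After immunostaining, quench with filtered 0.1% Sudan Black B in 70% ethanol for 5 to 10 minutes, rinse well in detergent-free PBS and use an aqueous mountant. Sudan Black adds some far-red background, so choose TrueBlack if you need that channel. Both can dim real signal, so boost EGFP with an anti-GFP antibody and try a spare section first.

For existing images, count only cells with diffuse green fill, using an unstained channel to identify the granules. Don't exclude a cell just for containing them, since interneurons accumulate lipofuscin too.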